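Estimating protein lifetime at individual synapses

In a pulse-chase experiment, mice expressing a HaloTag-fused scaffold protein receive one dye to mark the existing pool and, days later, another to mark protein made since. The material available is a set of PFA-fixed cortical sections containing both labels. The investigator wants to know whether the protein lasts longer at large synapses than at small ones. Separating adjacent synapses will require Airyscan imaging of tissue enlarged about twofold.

Most workers would first soften the embedded tissue with hot SDS and limit its swelling in PBS. Denaturation, however, can free dye-bearing protein, and unequal loss from the two pools would distort lifetimes. Omit softening and use water, in which the following preparation merely doubles.

Sections are anchored (0.033 mg/ml acryloyl-X in PBS, 1 hour) and shaken on ice for 30 minutes in PBS containing acrylamide (2.7 M), sodium acrylate (0.2 M), bis-acrylamide (0.2 mg/ml), APS and TEMED (2 mg/ml each) and 4-hydroxy-TEMPO (20 µg/ml). After polymerization (37°C, 1 hour), they are trimmed and given three hour-long washes in pure water.

Because success differs among laboratories, verify expansion, freedom from cracks and retention of summed fluorescence on a trial section.

After registration, segmentation and background subtraction, standards convert the pulse and chase intensities to concentrations, P and C. Assuming saturating labeling, steady state and exponential turnover, mean lifetime is τ = Δt / ln[(P + C)/P], where Δt is the interval between dyes.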